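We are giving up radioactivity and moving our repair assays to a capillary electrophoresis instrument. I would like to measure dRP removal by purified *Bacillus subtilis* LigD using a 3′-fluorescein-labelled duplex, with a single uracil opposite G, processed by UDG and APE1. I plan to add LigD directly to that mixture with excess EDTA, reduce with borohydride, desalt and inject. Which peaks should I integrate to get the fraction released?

Change the incubation before setting any integration windows. Leave out the EDTA and supply Mn²⁺ with dCTP or CTP. LigD from *B. subtilis* detectably removes dRP from a UDG/APE1 gap only when it can insert the missing nucleotide. A metal-free mixture suits lyase chemistry, but it prevents that insertion, and a different detector cannot rescue the resulting false negative.

Take your conditions from the radiolabelled assay: 0.53 nM DNA, 57 nM LigD, 0.64 mM MnCl₂ and 10 µM nucleotide, held at 30°C for 30 minutes. These give about one-half to two-thirds release. The requirement for filling is known for one gapped sequence, so include a tube without nucleotide to see how yours behaves.

Reduce on ice with fresh 100 mM NaBH₄, and confirm that the capillary resolves the short fragments with and without dRP. Integrate both, together with the full-length peak, and express each as a share of their total. Sealed DNA coincides with uncut DNA, so run a no-LigD sample too. Report release as the combined gain in the dRP-free and full-length shares over that sample.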